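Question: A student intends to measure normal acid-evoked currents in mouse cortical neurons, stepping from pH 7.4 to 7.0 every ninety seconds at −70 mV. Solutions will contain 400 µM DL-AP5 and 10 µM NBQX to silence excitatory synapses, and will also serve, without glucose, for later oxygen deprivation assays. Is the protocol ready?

Model answer: It assumes that blockers leave the remaining signal untouched, but a drug with two targets changes both. Ranolazine, for instance, blocks a sodium current and should shorten mouse cardiac action potentials, yet prolongs them, probably through other channels. Here the unintended target is the very channel being recorded, ASIC1a, whose normal current will be overestimated.

L-AP5 in the racemate potentiates ASIC1a at pH 7.0, much as glutamate does. The student should use 50 µM D-AP5 and keep the NBQX. During oxygen-glucose deprivation, even blockers that spare the channel can elevate glutamate and worsen ASIC-dependent death. The later assays therefore need vehicle and blocker groups, each with and without ASIC1a inhibition by 100 ng/mL psalmotoxin-1.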